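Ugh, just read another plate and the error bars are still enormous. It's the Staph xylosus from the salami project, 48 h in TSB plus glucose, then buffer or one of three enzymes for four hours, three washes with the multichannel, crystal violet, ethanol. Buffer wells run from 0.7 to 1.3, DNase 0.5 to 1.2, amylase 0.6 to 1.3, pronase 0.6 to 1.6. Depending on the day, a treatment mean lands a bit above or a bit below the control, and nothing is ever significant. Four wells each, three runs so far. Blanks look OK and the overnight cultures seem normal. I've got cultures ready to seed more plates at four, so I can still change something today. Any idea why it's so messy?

My best bet is that the washes are tearing off random amounts of biofilm. Your buffer wells alone vary almost twofold, so the noise doesn't need the enzymes, and S. xylosus films can lift in flakes. Look for bald patches in stained wells before adding ethanol. To prevent them, pipette slowly against the wall, keep the tips off the bottom and drop to two washes. Then dry at 60 °C for an hour to fix the film before staining.

Next I'd suspect evaporation, so check whether your existing outliers sit at the plate edges. If so, fill the perimeter with water and incubate in a humid box. Outliers that follow one pipette channel point back to handling. Uneven dye extraction is the third candidate. Use 30% acetic acid for 15 to 30 minutes, mix, and read in a fresh plate.

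At four, I'd seed two tissue culture treated plates with 200 µL per inner well from one well-vortexed 1:100 dilution, since clumps add scatter too. Run one at 24 h and one at 48 h, as older films may already be loosening. Wash half of each your usual way and half gently, with six wells per treatment in each half. That leaves six per half to keep in medium, which shows what the buffer step itself removes. Read OD600 before touching anything, because even growth followed by uneven staining implicates attachment or processing.

Aim for a control CV under about 15%. If the film still lifts, try adding 1% NaCl to the medium, or move to peg lids, which you wash by dipping. Normalize to each plate's buffer mean for plotting, and analyze with day as a block.

The enzymes may also be doing little, since a large effect would probably have shown by now. Make sure the DNase has magnesium and calcium, and once the controls tighten, try proteinase K at 100 µg/mL and dispersin B. Amylase doesn't cut PNAG, the usual staphylococcal matrix polysaccharide.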